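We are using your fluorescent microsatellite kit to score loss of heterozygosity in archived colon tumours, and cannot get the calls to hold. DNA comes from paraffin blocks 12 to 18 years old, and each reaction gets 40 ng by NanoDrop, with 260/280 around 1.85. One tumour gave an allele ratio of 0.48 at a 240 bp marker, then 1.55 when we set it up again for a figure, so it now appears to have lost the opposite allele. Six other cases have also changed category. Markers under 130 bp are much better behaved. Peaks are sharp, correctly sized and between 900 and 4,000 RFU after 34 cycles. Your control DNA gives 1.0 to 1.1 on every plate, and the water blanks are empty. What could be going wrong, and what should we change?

The likeliest cause is too few amplifiable copies of the longer markers. DNA from old paraffin blocks is fragmented and chemically damaged, and NanoDrop counts it all, however good the 260/280. Your 40 ng may contain only a handful of intact 240 bp templates, so chance decides which allele dominates, and 34 cycles still produces strong, sharp peaks. That fits the reversal and the better short markers, while your consistent control argues against a reagent or instrument fault.

To confirm it, run four replicates of two affected tumours at 10, 40 and 160 ng. Sampling error should shrink as input rises. If dilution helps instead, inhibitors are contributing, and a column cleanup should help. Your control DNA diluted to 50 to 100 pg should show similar scatter.

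From then on, set input by qPCR, using an amplicon close to your longest marker and intact DNA as the standard. Aim for at least 2 ng of amplifiable DNA, about 300 copies of each allele, and preferably 5 ng or more. You can then reduce to about 28 to 30 cycles to keep peaks on scale. For poor samples, re-extract from deeper sections with an FFPE kit, including overnight proteinase K digestion and the heat step that reverses crosslinks. Macrodissect to around 70% tumour or better, since normal cells mask loss.

Score each informative marker in at least two independent PCRs, normalised to matched normal tissue, which needs the same checks if it also came from paraffin. Call LOH only when every replicate passes your cutoff with the same allele reduced. Markers showing new alleles from microsatellite instability should be scored as uninformative.

Where a block cannot supply enough template, use markers under about 130 bp in the same region and report the longer ones as not evaluable. Please also repeat the long marker calls that have been run only once, including those scored as retained, and leave the reversed result out of the figure until it replicates.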